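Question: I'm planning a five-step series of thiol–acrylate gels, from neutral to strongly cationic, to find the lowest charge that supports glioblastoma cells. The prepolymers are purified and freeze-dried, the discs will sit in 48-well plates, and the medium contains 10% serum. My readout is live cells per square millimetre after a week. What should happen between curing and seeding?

Best answer: You're looking for a threshold in a material whose only cleanup so far precedes its manufacture. Making a material can leave inhibitory substances inside it, and then the threshold may tell you how much of your additive overcomes them, rather than how much the cells need.

In your series the low end is vulnerable, so a quick wash could push the apparent minimum charge far too high. Neutral and weakly charged thiol–acrylate gels can stay sparsely populated after rinsing, probably owing to free polymer or solvent, while strong charge masks the inhibition. After dialysis, neutral gels can match the most cationic ones.

So dialyze cured discs of all five formulations for several days in a large volume of water, changed daily. Nobody knows the minimum time, so don't trust an overnight soak. Follow with an hour in 70% ethanol. Prepare rinse-only and ethanol-only discs for the same seeding day, and give everything three sterile PBS washes and an hour in medium at 37°C. Compare the curves, and take your threshold, if one remains, from the dialyzed series. Check cell shape before choosing, because cells on weakly charged gels can stay rounded after their numbers recover.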